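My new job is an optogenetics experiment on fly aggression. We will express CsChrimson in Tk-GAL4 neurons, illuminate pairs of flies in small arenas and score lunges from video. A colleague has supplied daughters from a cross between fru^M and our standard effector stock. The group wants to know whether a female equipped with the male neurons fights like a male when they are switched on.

Before filming, I need to know that these females actually have all the neurons. Our effector stock is wild type at fru, so the carriers are fru^M/+, and I should expect a partial set. Weak lunging could then simply reflect missing cells. A single fru^M copy does supply the whole set when it sits opposite fru^4-40, although nobody knows why the partner matters.

I will build that deficiency into the effector stock, recombining any third-chromosome transgenes as needed, and test fru^M/fru^4-40 daughters. The existing females will stay as their own group. My controls will be females without fru^M and +/+, +/fru^4-40 and fru^M/fru^4-40 males. To confine expression to the brain, I will use Otd-nls:FLPo with a stop-cassette effector. Gating with fru^FLP would introduce a hypomorphic allele.

After recording, I will dissect the flies and count labeled, FruM-positive cells, looking for about five or six per side. Even fully equipped females should lunge far less than males, but with verified counts I can exclude a shortage of these neurons as the explanation.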